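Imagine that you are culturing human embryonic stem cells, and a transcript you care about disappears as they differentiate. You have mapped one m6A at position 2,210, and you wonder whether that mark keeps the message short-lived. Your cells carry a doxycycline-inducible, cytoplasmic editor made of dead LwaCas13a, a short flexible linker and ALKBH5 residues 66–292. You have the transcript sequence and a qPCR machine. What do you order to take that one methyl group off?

You order a guide that sits right on top of it. That probably sounds wrong, since ALKBH5 likes single-stranded RNA and you would naturally park the editor next door. But with this construct, a gap of a few bases can mean no demethylation. Other Cas13 editors reach much farther, so don't borrow their spacing. The trimmed domain's weaker grip on RNA may explain its short reach, though nobody knows how it gets at a covered base.

Count fourteen bases upstream and thirteen downstream, giving 2,196 to 2,223. Check that those 28 bases are unique, and take the reverse complement. Try a second overlapping window too. The boundary hasn't been widely tested, so add a flanking guide as your expected negative.

Induce for about a day and run SELECT, our site-specific qPCR assay. Calculate 2^(−ΔΔCt), normalising to an unmethylated position on that transcript and to uninduced cells. More product means less methylation, and removal will be partial. Finally, include a non-targeting guide, and repeat your best guide with the inactive H204A fusion, because merely covering the site can block a reader.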